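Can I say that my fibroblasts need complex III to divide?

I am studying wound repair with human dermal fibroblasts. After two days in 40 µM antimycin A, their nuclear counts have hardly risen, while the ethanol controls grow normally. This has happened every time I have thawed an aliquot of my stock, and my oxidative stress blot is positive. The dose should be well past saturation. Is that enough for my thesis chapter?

Best answer: Not yet, because your aliquots all share one source. Antimycin is a fermentation mixture, and one lot can arrest cells that others leave dividing, even at saturating doses with similar oxidative signals.

Run about three lots, from at least two suppliers, beside vehicle in every experiment. Titrate each, measure oxygen consumption, and report growth separately. Credit complex III only if all arrest growth at doses that block respiration, ideally with myxothiazol agreeing. The evidence for this problem is limited to H9c2 cells, so let that comparison decide for your fibroblasts.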